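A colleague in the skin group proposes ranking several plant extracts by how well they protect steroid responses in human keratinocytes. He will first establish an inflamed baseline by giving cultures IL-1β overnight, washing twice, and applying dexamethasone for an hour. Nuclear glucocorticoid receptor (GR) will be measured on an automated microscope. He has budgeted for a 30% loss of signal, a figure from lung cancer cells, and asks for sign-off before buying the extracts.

A quick run of this plan could suggest that keratinocytes ignore IL-1β, when the washes may simply have removed a condition needed for inhibition. His 30% figure belongs to A549 cells that receive the cytokine overnight and throughout the steroid challenge. Those cells show no clear drop after a switch to steroid alone, or when IL-1β is added only with the steroid. Neither the size nor the schedule dependence can be assumed for keratinocytes, so the baseline needs a check.

First, he should compare his media with the source protocol in both phases. The A549 conditions are a reasonable starting point: 5 ng/mL IL-1β for 16 hours, then one hour with 10 nM dexamethasone plus 5 ng/mL IL-1β.

Second, he should put that continuous schedule on the same plate as his washout schedule and a steroid-only arm. Vehicle and cytokine-only controls belong there too. Every well should be washed and refilled alike, and the plate repeated with independent cultures.

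Third, he should record nuclear, cytoplasmic and total GR. IL-1β lowers receptor levels in A549 cells, so he should not assume that a weaker nuclear signal is purely a transport defect.

Fourth, he should convert each arm to 100 × its nuclear intensity / steroid-only nuclear intensity. The deciding quantity is the difference between the continuous and washout arms, with its confidence interval.

Finally, he should fix the screening protocol from that comparison. Greater inhibition under continuous exposure means IL-1β goes into every inflamed well's challenge medium. Comparable inhibition means the effect survives washing and his version will serve. An absence of inhibition in both calls for verifying cytokine activity and dose.

The review approves this pilot, with continuous exposure as the default. He should size the extract screen on the reduction he measures in keratinocytes under the schedule he will actually use.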